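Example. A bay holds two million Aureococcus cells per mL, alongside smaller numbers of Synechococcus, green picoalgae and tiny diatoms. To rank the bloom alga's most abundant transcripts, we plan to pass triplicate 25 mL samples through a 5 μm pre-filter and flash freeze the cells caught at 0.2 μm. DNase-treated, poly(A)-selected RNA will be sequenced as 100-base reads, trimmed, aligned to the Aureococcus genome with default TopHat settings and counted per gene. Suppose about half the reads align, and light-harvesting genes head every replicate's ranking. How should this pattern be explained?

Filtration selects cells by size, so the sample includes the alga's small neighbours. Poly(A) selection then removes most Synechococcus RNA, along with most ribosomal and organellar RNA, leaving mainly eukaryotic nuclear transcripts. Default TopHat accepts only two mismatches, so a 100-base read must be about 98% identical to the Aureococcus genome.

Could the green algae and diatoms be inflating the light-harvesting counts? Their reads would have to meet that threshold in large numbers, but these lineages are distant from Aureococcus, and their light-harvesting genes differ by far more than 2%. They are also outnumbered. A few reads from highly conserved genes might cross over, but could not put this family on top. The neighbours' reads will fall mostly in the unaligned half.

The ranking therefore reflects Aureococcus's own expression. Its many nuclear-encoded antenna proteins are needed in large amounts to bind chlorophyll and carotenoids, which suits life in a dense, self-shading bloom. Light-harvesting transcripts lead every replicate because they are among the alga's most abundant messages.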